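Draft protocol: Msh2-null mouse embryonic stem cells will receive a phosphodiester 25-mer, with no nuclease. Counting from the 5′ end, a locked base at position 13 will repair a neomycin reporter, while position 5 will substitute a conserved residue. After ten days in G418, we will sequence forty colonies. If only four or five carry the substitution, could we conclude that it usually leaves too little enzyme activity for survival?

Comments: This inference treats absence among survivors as evidence of removal by selection. That requires both changes to have reached the genome in the first place. Wherever a donor is shortened on its way in, information near its edge can vanish before fitness is ever tested.

Here the edge includes position 5. The first six to eight nucleotides are apparently cut away after annealing by an unidentified endonuclease, leaving the central repair to confer resistance alone. Even a harmless substitution may therefore appear in only about a tenth of colonies. You could declare a residue important on the strength of a delivery failure.

The outer change can be rescued by protecting the bonds immediately on its 3′ side. Terminal protection does not help retention, and a block spanning positions 8 to 11 gives only about half, probably because cleavable bonds remain beside the change. These expectations rest on one locus, so include a control.

1. Reorder the oligo with phosphorothioates at 5–6, 6–7 and 7–8 only, keeping position 5 as ordinary DNA.
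2. Make a matching oligo with a silent change at position 5, if the codon allows.
3. Plate both generously, count colonies and sequence each set.
4. Consider a functional defect only if the silent change is well retained while the substitution stays rare.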